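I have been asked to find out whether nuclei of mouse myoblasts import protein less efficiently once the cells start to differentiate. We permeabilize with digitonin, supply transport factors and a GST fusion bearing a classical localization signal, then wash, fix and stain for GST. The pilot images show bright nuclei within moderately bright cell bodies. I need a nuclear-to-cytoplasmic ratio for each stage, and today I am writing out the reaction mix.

Most people would start with detergent-free buffer, perhaps with 0.1% BSA, to protect the envelope. But GST cargo can cling to cytoplasmic remnants through the washes. If differentiating cells hold twice as much there, my ratio halves with no change in import.

I will therefore include 0.01% Triton X-100, which can suppress sticking while leaving nuclei functional. It goes in with 1 µM each of cargo, importin β1 and NTF2, 2 µM Ran, importin α and an energy-regenerating system, for an hour at room temperature.

Support for this is thin and may not extend to mouse cells. At each stage I will compare no blocker, 1% BSA and Triton under identical imaging. After the full hour, I will stain for PARP without further permeabilization. Nuclei must stay dark, while a 0.25% Triton control stains. I also need exclusion of a cargo-sized dextran and dependence on receptors and energy.

I will use the cleanest condition that passes and score at least 30 cells per stage. If nuclei leak, I will lower the Triton or use the full 1% BSA.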